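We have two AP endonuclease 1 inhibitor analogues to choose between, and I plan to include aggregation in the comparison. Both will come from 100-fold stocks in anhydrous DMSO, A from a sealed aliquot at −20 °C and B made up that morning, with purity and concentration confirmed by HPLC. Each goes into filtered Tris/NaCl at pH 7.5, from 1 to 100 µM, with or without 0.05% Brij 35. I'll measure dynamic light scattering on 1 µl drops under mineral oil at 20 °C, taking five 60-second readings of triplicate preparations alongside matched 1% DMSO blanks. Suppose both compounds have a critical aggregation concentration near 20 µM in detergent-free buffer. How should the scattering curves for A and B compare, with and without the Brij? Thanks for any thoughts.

I'd expect A and B to look much alike. Without Brij, both should sit near the DMSO blank at low concentrations, then climb from about 20 µM as colloidal particles appear. With Brij, both rises should be suppressed or pushed to higher concentrations.

My reasoning is that the critical aggregation concentration sets where the curve bends. Below it the compound is dissolved and scatters very little, and above it the excess forms particles. The heights above the bend needn't match, because scattering depends steeply on particle size.

I did wonder about A having been frozen while B is fresh. For that to matter, A would have to come out of solution on freezing, stay undissolved after thawing, and survive dilution to below its own threshold. But the top stock is only 10 mM, and the usual cause of lasting precipitate is water picked up during repeated opening and thawing. A sealed anhydrous aliquot, brought to room temperature and mixed, avoids that, and HPLC confirms you have the right amount of intact compound. I wouldn't expect storage to separate the curves.

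As for the Brij, 0.05% is roughly 0.4 mM, several times its critical micelle concentration. Those samples and their blanks will share a higher baseline from micelles roughly 10 nm across, which help disperse the compounds. With the same onset near 20 µM, the aggregation threshold gives you no reason to prefer either analogue.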